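# Filtering feruloyltyramine from a live E. coli culture

When feruloyltyramine precipitates in an E. coli culture, expect seeding with pure or crude product to make the broth clog a coarse filter more readily, without raising the titer. This rests on a single run, with filtration judged qualitatively.

Seeds added at feed start, at about 5% of the final product, do remove the temporary spike in dissolved product. Respiration still drops when feeding begins, however, so that drop does not need the spike. Its cause is unknown, and faster recovery with seeds is not established.

Why seeded broth clogs has not been shown. Seeds might produce finer particles, but cell debris or broth age could be responsible instead, in which case prompt filtration would matter more than omitting seeds. Broth stored for more than a couple of days at 4 °C can filter poorly, so filter it fresh either way.

A workable setup uses cells carrying 4-coumarate:CoA ligase and tyramine hydroxycinnamoyltransferase in glucose-fed M9 medium at pH 7, with dissolved oxygen above 30%. Induce with IPTG, express overnight at 16 °C, then produce at 28 °C from an OD600 near 70. Follow respiration by off-gas CO2, and measure total product by HPLC after diluting whole broth in 0.1 M CAPS at pH 11.

- Feed ferulic acid at about 5 mM/h with a 10% molar excess of tyramine. Feeding at 10 mM/h suppresses respiration lastingly and costs most of the titer.
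- If dissolved product spikes and respiration dips at 5 mM/h, keep feeding without seeds. Expect recovery within about five hours.
- Harvest when total product levels off as respiration fades late in the run. One workable method is to vacuum-filter through 16–40 µm sintered glass, wash once or twice with 30–50 mL of 2% HCl for a 1 L reactor, and dry the cake.

This advice applies at 1 L scale. The effects of other seed doses or timing, seeding other products, and larger reactors are not established. Omitting seeds does not guarantee good filtration: unseeded isoferuloyltyramine filters well, but coumaroyltyramine and caffeoyltyramine clog the filter.

Before adopting seeds, harvest seeded and unseeded cultures together and immediately time equal volumes through identical filters. If only seeded broth is slow, stay unseeded. If both filter well, seed only if it raises the titer. If both clog, test earlier harvest or another separation method. If you cannot compare, omit seeds and filter fresh.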